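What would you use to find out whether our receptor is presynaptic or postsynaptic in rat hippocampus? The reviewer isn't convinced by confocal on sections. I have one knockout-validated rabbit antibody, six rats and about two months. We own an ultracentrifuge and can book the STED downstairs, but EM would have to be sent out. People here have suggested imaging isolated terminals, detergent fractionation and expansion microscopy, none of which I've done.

I'd use STED on thin hippocampal sections, measuring the receptor's position relative to bassoon and Homer1. Those markers sit roughly 150 nm apart, which STED resolves, and you keep the anatomy while building on staining that already works.

Use two rats to optimize, three for the result and one as a spare. Start with 4% PFA perfusion, an hour or two of postfixation and 10 µm cryosections, since heavy fixation masks synaptic epitopes. With a 775 nm depletion laser, put the receptor in STAR RED or STAR 635P and a mouse or guinea pig marker in Alexa 594. If you have only two STED channels, image the second marker confocally for orientation, then swap markers on adjacent sections.

Select side-on synapses with the receptor channel hidden, draw profiles across the cleft, and measure about 100 per rat, summarizing by animal. Check channel alignment, and run a known presynaptic and postsynaptic protein, such as RIM1 and PSD-95, through the same analysis. Those controls will do most to persuade the reviewer. Make sure the knockout validation covers immunostaining, too.

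The main limitation is that the two membranes are only about 20 to 30 nm apart, similar to the reach of a primary plus secondary. An intracellular epitope and Fab or nanobody secondaries help considerably, whereas an extracellular epitope may give an ambiguous peak in the cleft.

If STED is borderline by week three, try fourfold expansion, which also suits crowded epitopes when you stain afterwards. For a peak stuck in the cleft, send out immunogold EM, and ask about fixation and turnaround now.

Detergent fractionation is useful support if the antibody blots well, but it needs unfixed tissue and sorts by solubility, so a loosely anchored receptor is extracted from either side. Isolated terminals help when antibody access in tissue is poor, but often retain postsynaptic membrane, so staining on one doesn't establish that the receptor is presynaptic.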